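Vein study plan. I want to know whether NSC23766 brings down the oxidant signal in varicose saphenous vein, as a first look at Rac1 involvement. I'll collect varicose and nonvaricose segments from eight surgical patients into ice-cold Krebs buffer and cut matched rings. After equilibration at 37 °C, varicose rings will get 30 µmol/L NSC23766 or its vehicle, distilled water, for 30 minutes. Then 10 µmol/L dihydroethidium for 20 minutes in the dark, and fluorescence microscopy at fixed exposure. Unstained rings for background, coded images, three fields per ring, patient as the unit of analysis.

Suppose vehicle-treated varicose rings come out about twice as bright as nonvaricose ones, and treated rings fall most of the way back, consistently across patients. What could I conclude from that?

I first wonder whether NSC23766 could dim the signal by competing with dihydroethidium for oxidants. At only a threefold excess over the probe, it would need to react at a comparable rate, and also compete with the tissue's own antioxidant enzymes, to remove nearly half the fluorescence. It has no obvious fast superoxide-scavenging group, so I think that is unlikely. A cell-free xanthine oxidase check would be cheap reassurance.

Next I consider specificity. Thirty µmol/L is a reasonable concentration for inhibiting Rac1 activation, and Rac1 helps activate NADPH oxidases, so the result makes mechanistic sense. The compound has other actions, including muscarinic antagonism, but that should matter little with no agonist added. Dihydroethidium also yields more than one fluorescent product, which limits me to calling this an oxidant signal, as the plan already does.

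I would conclude that varicose rings have about twice the oxidant signal of nonvaricose rings, and that NSC23766 acutely removes most of the excess ex vivo. The matched rings and water vehicle support that comparison. It is good preliminary evidence consistent with Rac1 involvement, which I would follow up with a Rac1-GTP assay and an unrelated inhibitor such as EHT 1864.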